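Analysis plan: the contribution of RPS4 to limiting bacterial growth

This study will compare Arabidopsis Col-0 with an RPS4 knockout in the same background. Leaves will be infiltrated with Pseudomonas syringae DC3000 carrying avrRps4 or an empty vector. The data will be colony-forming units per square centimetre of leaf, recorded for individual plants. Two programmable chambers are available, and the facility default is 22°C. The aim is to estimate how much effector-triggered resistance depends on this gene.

Temperature will be a design factor, because the default alone can give a misleading null result. The Col-0 knockout matches wild-type resistance at 22°C, with SNC1 supplying part of the compensation. At 24°C it is fully susceptible, although wild type still resists. Findings vary among laboratories and are not established across knockout alleles, so we will verify the shift locally.

1. We will grow and infect plants at both 22°C and 24°C, including both genotypes and both strains at each. We will avoid 28°C, which also removes this resistance from wild type.

2. Both chambers will have eight-hour days, 70% relative humidity and matched light within 90–140 µmol photons/m²/s.

3. We will infiltrate four-week-old plants at 5×10⁴ CFU/mL and count bacteria on days 0, 2 and 4.

4. We will repeat the experiment with the temperatures assigned to the opposite chambers, to separate temperature from chamber effects.

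5. For each genotype, temperature, run and day after infiltration, we will calculate protection as mean log₁₀ count with empty vector minus mean log₁₀ count with avrRps4.

6. We will subtract knockout protection from wild-type protection to obtain the contribution of RPS4 at each temperature. We will compare these contributions without pooling them, and check that any difference survives the chamber swap.

Every estimate will be reported with its temperature and accession. Where wild type lacks protection, we will cool the chamber or troubleshoot before interpreting the knockout. Full knockout protection at both temperatures will be reported as consistent with either a backup that works at both or no role for the gene. An equal loss at both will mean that either temperature is suitable. If the loss is greater at 24°C, that will be our primary estimate, with the 22°C estimate presented alongside it.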